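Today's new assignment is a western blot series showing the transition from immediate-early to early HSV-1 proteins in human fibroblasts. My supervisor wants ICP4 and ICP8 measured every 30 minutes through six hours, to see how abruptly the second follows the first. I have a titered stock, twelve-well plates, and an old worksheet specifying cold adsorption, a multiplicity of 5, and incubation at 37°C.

A quick run from that worksheet could make an abrupt transition look gradual, since every lane would pool cells that started hours apart. The infected fraction, 1 − exp(−5), exceeds 99%, but tells me nothing about timing. Even simultaneous delivery to nuclei would leave much of the scatter.

Temperature matters most, so I'll run the infection at 39°C. I'll also use a multiplicity of 20 to shorten the lag between the first cells and the median cell. Adsorption will last one hour at 4°C, with rocking every 15 minutes and one cold PBS rinse afterward. The clock starts with rapid warming, which I'll rehearse with a thermometer in a dummy well. Nothing may cool before lysis, and uninfected controls get identical heat and harvest times.

Fibroblasts are an extrapolation from Vero cells and a largely reporter-based result. Before committing, I'll film fluorescently tagged ICP4 at ten-minute intervals at 37°C and 39°C, checking whether the middle half of onsets narrows. I won't assume that any gain extends to late proteins.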